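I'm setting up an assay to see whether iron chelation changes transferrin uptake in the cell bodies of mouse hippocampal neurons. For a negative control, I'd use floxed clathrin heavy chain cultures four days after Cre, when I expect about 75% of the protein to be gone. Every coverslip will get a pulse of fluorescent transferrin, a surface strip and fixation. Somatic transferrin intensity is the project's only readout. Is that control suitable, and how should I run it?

Yes, it is suitable. Losing about three quarters of somatic clathrin largely abolishes transferrin uptake, which is exactly what this control needs to do.

That depth causes trouble when someone uses the transferrin block to argue that synaptic vesicle retrieval is clathrin-independent. At room temperature, retrieval in these neurons can carry on almost normally until depletion goes deeper, failing near 90% loss. Labs disagree on that result, so anyone studying retrieval should check both processes against residual clathrin in their own cultures. Your only readout is somatic transferrin, so the process you block is the same one you draw conclusions about.

Run Cre-treated and control sister coverslips together, with identical pulse times, stripping and microscope settings. Include a coverslip without labeled transferrin to measure autofluorescence, and subtract that from the mean intensity in each soma. Confirm that the Cre-treated cells sit near background, and compare chelated with untreated neurons across independent cultures. Go ahead with day four as your negative control.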